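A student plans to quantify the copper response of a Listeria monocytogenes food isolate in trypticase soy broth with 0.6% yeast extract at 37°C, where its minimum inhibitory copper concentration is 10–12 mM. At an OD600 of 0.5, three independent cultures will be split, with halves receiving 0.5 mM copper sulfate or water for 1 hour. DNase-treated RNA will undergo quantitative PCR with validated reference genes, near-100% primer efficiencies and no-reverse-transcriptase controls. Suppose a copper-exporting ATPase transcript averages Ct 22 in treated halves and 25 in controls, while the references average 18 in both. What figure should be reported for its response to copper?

Each target Ct is first normalised to the references. In the treated halves, ΔCt is 22 − 18 = 4, and in the controls it is 25 − 18 = 7. The difference, ΔΔCt, is therefore 4 − 7 = −3. With primer efficiencies near 100%, each cycle represents a doubling, so relative expression is 2³ = 8.

Could this reflect copper slowing growth, with the transcript responding to general inhibition? That would require a dose that appreciably stresses the cells. Here, 0.5 mM is only a twentieth to a twenty-fourth of the inhibitory concentration in the same medium, whose components bind much of the added copper, and exposure lasts just one hour. Substantial growth inhibition is unlikely. Copper exporters are also directly controlled by copper-sensing regulators, so induction well below the inhibitory concentration is exactly what is expected. Splitting each culture means that treated and control cells start in the same growth state.

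For the error estimate, the student should calculate ΔΔCt separately for each of the three paired cultures, find the mean and confidence interval on that scale, and then convert them to fold changes.

The figure to report is an approximately eightfold increase in the ATPase transcript (ΔΔCt = −3, log₂ fold change = +3) after one hour in 0.5 mM copper sulfate, relative to the water control.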